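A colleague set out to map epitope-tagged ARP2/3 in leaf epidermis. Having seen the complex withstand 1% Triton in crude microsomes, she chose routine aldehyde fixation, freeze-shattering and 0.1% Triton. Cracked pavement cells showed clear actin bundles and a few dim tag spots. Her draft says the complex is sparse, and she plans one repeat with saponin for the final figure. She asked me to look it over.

Only aldehydes were holding the complex when detergent arrived. ARP2/3 can wash away under those conditions regardless of its resistance in microsomes, so "sparse" is premature, and saponin is an unproven fix. She should first crosslink for 20 minutes with fresh 400 µM MBS, an amine-to-thiol reagent, then fix for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Both baths use PIPES-EGTA-magnesium buffer with 0.05% Triton. Her permeabilization can then stay. The extent of loss is unmeasured, so she should run both fixations together, including untagged leaves.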